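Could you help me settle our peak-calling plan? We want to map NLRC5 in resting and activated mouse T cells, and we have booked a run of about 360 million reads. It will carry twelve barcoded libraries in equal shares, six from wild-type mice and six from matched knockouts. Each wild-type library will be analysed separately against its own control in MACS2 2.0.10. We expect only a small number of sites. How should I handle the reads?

A multiplexed run divides its reads among the barcodes, so each of your libraries will get about 30 million. MACS2 2.0.10 loses NLRC5 peaks when one ChIP library has hundreds of millions of reads against a much shallower control. Your calls will involve neither extreme depth nor imbalance, so it doesn't matter which drives that loss, and you need no subsampling. Demultiplex, align, and call each whole library against its knockout at the default q = 0.05. Expect short lists, check agreement between biological replicates as usual, and keep all your reads.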